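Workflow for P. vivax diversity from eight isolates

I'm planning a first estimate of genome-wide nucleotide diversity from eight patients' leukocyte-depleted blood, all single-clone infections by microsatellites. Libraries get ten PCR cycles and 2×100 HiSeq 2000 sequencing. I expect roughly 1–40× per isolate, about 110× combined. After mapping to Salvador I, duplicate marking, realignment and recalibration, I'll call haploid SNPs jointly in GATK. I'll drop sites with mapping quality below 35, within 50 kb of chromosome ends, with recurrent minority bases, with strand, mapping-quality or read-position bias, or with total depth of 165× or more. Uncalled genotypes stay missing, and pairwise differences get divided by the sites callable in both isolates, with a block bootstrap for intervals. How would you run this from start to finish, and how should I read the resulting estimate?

Blood-stage P. vivax is haploid, so a single-clone infection should show one allele at each position. Sequencing errors appear mostly as scattered minority bases, while collapsed gene copies produce recurrent mixed bases, excess depth or poor mapping quality. Nucleotide diversity is the average fraction of comparable sites at which two isolates differ.

Could false variants inflate that fraction? Your filters target those signatures directly. The 50 kb exclusion removes many vir genes and other subtelomeric families, and the 165× ceiling lies below the roughly 220× expected from two collapsed copies. A lone erroneous read will seldom support a confident joint call, and the thinnest isolates contribute few callable sites. Residual errors should be small beside real diversity, roughly one difference per one to two thousand bases, so I would go ahead as planned.

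1. Trim adapters, map to Salvador I with the human genome as a decoy, and keep the 14 parasite chromosomes.
2. Mark duplicates, realign and recalibrate, masking a confident first-pass SNP set during recalibration.
3. Call jointly with ploidy 1, emitting invariant sites too.
4. Apply your filters, using the same depth requirement for variant and invariant genotypes and leaving uncalled ones missing.
5. For each of the 28 pairs, count differences and jointly callable sites. Divide summed differences by summed sites, so that sparsely covered pairs carry less weight.
6. Resample blocks of about 100 kb, say 1,000 times, for a 95% interval.

Read the result as a sound first estimate of SNP diversity in the accessible core genome. A value of 0.0008, for example, would mean that two isolates differ at about eight of every 10,000 compared bases. It describes the population these patients represent and excludes the highly variable regions you masked. The interval reflects variation along the genome for these eight isolates. Report it with the number of callable bases and the pairwise values.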